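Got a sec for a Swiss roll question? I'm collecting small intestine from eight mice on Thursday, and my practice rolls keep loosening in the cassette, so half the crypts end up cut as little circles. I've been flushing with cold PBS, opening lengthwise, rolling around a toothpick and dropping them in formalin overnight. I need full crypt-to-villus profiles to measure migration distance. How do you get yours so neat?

The trick is to stiffen the tissue slightly before rolling, then pin the roll so it can't relax. Flush with cold PBS, then with modified Bouin's fixative (50% ethanol and 5% acetic acid in water), which firms it almost immediately. If your stain is sensitive to that, fix the opened gut flat in formalin for 10 to 15 minutes instead.

Cut the intestine into thirds, since long strips tend to telescope. Trim the mesentery, open along that border and flatten each piece villus side up. Roll from the proximal end with the villi facing inward, using light tension and keeping the edges level. Push a fine pin or 30G needle across the roll, slide out the toothpick and fix for about 24 hours in a deep cassette. If rolls still loosen, surround them with 2% agarose before processing.

The circles mean oblique cuts, so embedding matters too. Remove the pin, press the spiral face flat in the mold and trim past the ragged edge before taking 4 to 5 µm sections at several levels. Even good rolls have oblique patches, so measure only continuous crypt-to-villus profiles, about 20 to 30 per segment.

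Try one more practice roll before Thursday. If you're using an EdU or BrdU pulse, stagger injections by 15 to 20 minutes so all eight mice get the same chase.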